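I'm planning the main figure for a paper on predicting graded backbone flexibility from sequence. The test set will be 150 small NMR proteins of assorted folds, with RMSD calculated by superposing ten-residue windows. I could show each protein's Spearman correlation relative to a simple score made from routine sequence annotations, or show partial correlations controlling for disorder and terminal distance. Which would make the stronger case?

Rigid-body motion often contaminates RMSD profiles, but your local superposition takes care of it.

What separates your options is how much credit they give for an easy distinction. Statistical adjustment removes only the variables that you name, and any other coarse grouping shared by prediction and measurement still counts as success. Your partial correlations leave secondary structure in play. Because loops are usually more variable than helices and strands even in ordered regions, a program that only located them could produce a convincing figure.

Choose the first option, and make the annotation predicted secondary structure, with coil scored 3, strand 2 and helix 1. That is the rule a flexibility predictor has to beat, and respected disorder and B-factor methods don't reliably do so. Use PSIPRED, so that both competitors see only sequence, and average tied ranks. Add CABSflex, run from one experimental model, as a realistic upper reference, likely near 0.7. A higher median alone won't suffice, so plot your per-protein differences from the rule, with their median and a Wilcoxon signed-rank test.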